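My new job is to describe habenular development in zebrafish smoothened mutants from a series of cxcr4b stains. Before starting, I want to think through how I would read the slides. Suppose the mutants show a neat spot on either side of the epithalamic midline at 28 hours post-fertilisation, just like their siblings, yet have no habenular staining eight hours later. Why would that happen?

Those early spots do survive smo loss, while later habenular markers disappear. The likeliest explanation is that the spots are pineal projection neurons, which can form without Hedgehog input. Less probably, they include habenular precursors that need Hedgehog to persist. My series would not decide between these accounts.

Either way, resembling a sibling at 28 hours is no reassurance, since normal embryos then show a few left-sided habenular cells at best. I will base my description on lateral cxcr4b at 36 hours, leaving out the pineal, and verify it with brn3a at 48 hours, using stage-matched siblings throughout.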